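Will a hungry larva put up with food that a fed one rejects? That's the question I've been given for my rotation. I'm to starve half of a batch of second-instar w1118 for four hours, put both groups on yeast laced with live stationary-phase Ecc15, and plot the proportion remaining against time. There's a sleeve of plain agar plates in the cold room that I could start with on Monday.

Those plates will do for the starvation period, but the test needs LB or apple agar. Even fed larvae stay on Ecc15 yeast on plain agar, so I'd have no room to see hunger make them stay longer. On nutrient plates they leave fast.

That is probably because the bacteria resume metabolism and make something unpleasant. An effect of the plate on the larvae hasn't been excluded, though, so both groups must get the same agar and their own clean-yeast controls.

Each batch of food will be 0.5 g of yeast plus 100 µL of Ecc15 at OD600 200 in PBS. I'll lay down 100 µL patches and add larvae after 30 minutes at room temperature.

Monday can be a pilot with fed larvae, using both foods on LB and plain agar for 2.5 hours. On LB, I expect all but a fifth or fewer to quit the Ecc15, and the clean patches to stay occupied. If they stay everywhere, I'll check my dose and repeat with fresh Ecc15 on LB. When escape is reliable, I'll compare fed and starved larvae on LB.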